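What else could give your signal? Water testers must ask this, because the cloudy wells they count as Legionella can be produced by other bacteria. An outlet colonized by those seems to defy treatment until someone identifies what grew.

Stem cell researchers must ask it too. The markers used to collect heart-lining cells also capture blood-vessel cells, whose genes then contaminate the profile. In both cases, a bystander's properties are assigned to the target.

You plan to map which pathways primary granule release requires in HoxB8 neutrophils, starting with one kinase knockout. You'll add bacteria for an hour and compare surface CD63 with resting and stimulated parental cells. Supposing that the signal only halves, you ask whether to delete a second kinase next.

That remainder would have just one identifier, which cannot separate target from bystander. Other vesicles carry CD63, much as vessel cells carry those sorting markers, and you might spend months hunting a backup release pathway that doesn't exist.

Measure cargo first. Although the evidence is slim, some signaling defects leave half the CD63 signal while abolishing myeloperoxidase release, probably by sparing those vesicles. Others reduce both together, so CD63 cannot rank your mutants. You can't sort the bystanders away here, since they share a cell with the granules.

Run a myeloperoxidase ELISA on supernatants from three independent experiments, checking viability. Include unstimulated wells of each genotype, because kinase loss can lower resting CD63 too. Make the double knockout only if enzyme release still rises above the mutant's own baseline.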